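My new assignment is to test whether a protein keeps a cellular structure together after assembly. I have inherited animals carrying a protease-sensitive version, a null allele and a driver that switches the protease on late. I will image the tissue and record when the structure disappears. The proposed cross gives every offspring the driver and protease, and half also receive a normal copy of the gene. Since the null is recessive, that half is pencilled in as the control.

I must change the cross so that it yields controls in which no target protein is destroyed. With the protease transgene heterozygous in the parent, I can compare siblings that have only engineered protein, with and without protease.

A recessive null tells me that one allele supplies enough protein to build the structure. It does not tell me whether the finished structure survives having some of its subunits cut. Induced engineered/+ animals could show around half the full defect, which I would unknowingly subtract. I will score them as a partial-loss group.

I also need protease expression in a wild-type background to test toxicity, and uninduced null/+ animals to test dosage. Both should match the negative controls, and assembly should look normal before induction. Repeating with a second cleavage site and with degradation will help me judge whether harmful fragments contribute.

Support for this comes from cohesin in one tissue, and experience elsewhere is mixed. I will compare induced and uninduced heterozygotes to see whether a normal allele protects my structure.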